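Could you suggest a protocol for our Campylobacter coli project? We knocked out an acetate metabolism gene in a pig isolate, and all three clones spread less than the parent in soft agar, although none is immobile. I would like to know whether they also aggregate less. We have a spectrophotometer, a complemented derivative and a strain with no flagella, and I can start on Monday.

Most people would begin by letting the cells settle in PBS. That generally detects complete loss of flagella, but your clones still swim. In C. jejuni, a partial defect can be invisible in PBS and in plain Mueller-Hinton (MH) broth, yet show at 24 hours in MH broth with 0.002% Tween-20. The evidence is limited even in that species, so treat your first C. coli run as a pilot.

1. Grow the parent, all three clones, the complemented derivative and the aflagellate strain overnight on MH agar.
2. Harvest into MH broth and prepare three glass tubes per strain, each holding 5 mL at OD600 1.0. Include 10 µL of 1% Tween-20 per tube to give 0.002%.
3. Prepare matching sets in PBS and in broth without detergent.
4. Withdraw the top 1 mL straight away and read its OD600 against the corresponding medium.
5. Stand the remaining 4 mL in air at room temperature, where nobody will move the rack.
6. Gently withdraw and read the top 1 mL at 24 hours. This is your main endpoint. Read again at 48 hours, bearing in mind that slow cells may have caught up by then.
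7. Calculate percent autoagglutination as 100 × (initial OD − later OD) / initial OD.

Look for clones that fall between the settled parent and the suspended aflagellate strain. A wide gap between those two controls does not prove that a medium can resolve an intermediate defect. If parent and mutants have all cleared by 24 hours, set up separate tubes for earlier readings.

After the pilot, fix your conditions and repeat with fresh cultures, reporting every medium you tried. Check that complementation restores settling, count flagella by electron microscopy, and measure swimming in 0.4% MH agar, since other agars can change the swimming result too.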